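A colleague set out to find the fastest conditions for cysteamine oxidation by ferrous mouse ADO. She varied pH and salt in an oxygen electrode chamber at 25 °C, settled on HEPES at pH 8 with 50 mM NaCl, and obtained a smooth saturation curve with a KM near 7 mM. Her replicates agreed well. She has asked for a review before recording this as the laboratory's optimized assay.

The kinetic constants of mouse ADO for cysteamine depend strongly on how much glycerol is present. A search confined to pH and salt therefore misses much of the available activity. At 55% glycerol, kcat/KM is about seven times its aqueous value, and the saturated rate is two to three times higher. The likely reason is that cysteamine shifts from attachment through sulfur alone to productive attachment through both sulfur and nitrogen.

She should repeat the curve at 0, 40 and 55% by volume. One milliliter of the last condition takes 688 µL of 80% glycerol, 40 µL of 0.5 M HEPES at pH 8 and 50 µL of 1 M NaCl, with water, enzyme and fresh cysteamine making up the rest. Any glycerol in the enzyme stock counts toward the total. Sucrose and PEG-200 inhibit and cannot serve as replacements.

The viscous mixture needs thorough mixing and gentle aeration. Because support for the effect is narrow and oxygen uptake can be uncoupled, she should confirm it by measuring hypotaurine against enzyme-free controls. The final protocol must specify its glycerol content.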